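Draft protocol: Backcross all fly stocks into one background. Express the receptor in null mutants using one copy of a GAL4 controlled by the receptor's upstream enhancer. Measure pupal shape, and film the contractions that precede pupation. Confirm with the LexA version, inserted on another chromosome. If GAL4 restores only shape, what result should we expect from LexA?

Genetic background is the usual worry, but your backcrossing addresses it. Notice instead that the confirmation reuses part of the first test, so it will reproduce any artifact arising there. In eye scans, collagen can alter light's polarization and make intact tissue look like a gap. The gap appears in slice after slice, since every slice depends on the same optics.

Your drivers likewise depend on one enhancer, so expect LexA to restore only shape too. That would tempt you to infer missing cells. However, a gene's own enhancer fragment can itself block a behavior, even in normal flies, and conceal its rescue while shape recovers. The evidence is limited to one fragment, with no established mechanism, so add these steps to find out whether yours does.

1. Put one copy of each driver, without an effector, into flies with normal receptor function.
2. Score contractions and shape separately against matched flies lacking drivers.
3. Judge rescued mutants against both groups. If a driver alone impairs contractions, its weak rescue cannot locate the receptor's action.
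4. Repeat the rescue without the fragment, using an unrelated enhancer shown to reach the candidate cells and to cause no defect alone.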